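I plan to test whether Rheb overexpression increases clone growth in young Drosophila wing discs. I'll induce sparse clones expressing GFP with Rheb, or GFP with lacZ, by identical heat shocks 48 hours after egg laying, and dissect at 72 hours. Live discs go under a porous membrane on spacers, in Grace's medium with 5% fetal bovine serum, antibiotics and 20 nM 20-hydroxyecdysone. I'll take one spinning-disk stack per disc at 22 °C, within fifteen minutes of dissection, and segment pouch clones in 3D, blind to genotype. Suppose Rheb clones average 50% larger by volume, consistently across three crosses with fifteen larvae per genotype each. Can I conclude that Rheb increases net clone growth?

Your clones have 24 hours to grow, which at a doubling time of roughly ten hours means two or three divisions. A 50% volume advantage amounts to about 0.6 extra doublings, a plausible effect for increased TOR signalling, so any rival explanation has to produce something of that size.

Culture conditions are one candidate, since your medium has no added insulin and Rheb could sustain growth while control cells slow down. However, fifteen minutes is about 1% of the clones' lifetime. Even if controls stopped completely and Rheb clones kept growing at full speed, the difference would be around 2%. The ecdysone and the imaging temperature have equally little time to act. Both genotypes share the same medium, the spacers limit compression, and a change in shape would largely conserve volume anyway.

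Segmentation deserves a look because Rheb cells might make more GFP and so appear larger. For a columnar clone about 6 µm wide, a 50% gain requires each side to move outward by roughly 0.7 µm. Even a twofold brightness difference at a fixed threshold would move a well-resolved lateral edge by only 0.1–0.2 µm. That could affect your exact percentage, but is unlikely to create the result, and blinding removes the scope for biased outlining.

Merged clones or unequal starting points could also inflate volume, but sparse induction makes mergers uncommon, and identical heat shocks give both genotypes the same growth interval before Rheb is expressed at all. The lacZ control matches the transgene load, while agreement across three crosses argues against an odd vial or a few unusual larvae.

Yes, you can conclude that Rheb overexpression increases net clone growth in the young pouch, with little risk that the protocol produced the difference. Volume combines cell size, division and survival, which is just what net growth means, so go ahead as planned.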